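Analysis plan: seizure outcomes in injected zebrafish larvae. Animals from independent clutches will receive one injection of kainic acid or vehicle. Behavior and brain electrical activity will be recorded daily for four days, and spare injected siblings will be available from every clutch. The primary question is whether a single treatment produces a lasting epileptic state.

Interpretation will depend on tissue exposure at each recording, because limited evidence indicates that most injected kainate remains throughout this period. We will quantify kainate in sibling heads by tandem mass spectrometry at 15 minutes, two hours and daily. Retention, defined as each mean divided by the maximum mean, will be plotted beside seizure frequency.

Only seizures persisting at negligible levels will count as support for epilepsy, regardless of delayed onset. If kainate remains or measurements are missing, we will report recurrent post-injection seizures and state that drug stimulation cannot be separated from enduring network change.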